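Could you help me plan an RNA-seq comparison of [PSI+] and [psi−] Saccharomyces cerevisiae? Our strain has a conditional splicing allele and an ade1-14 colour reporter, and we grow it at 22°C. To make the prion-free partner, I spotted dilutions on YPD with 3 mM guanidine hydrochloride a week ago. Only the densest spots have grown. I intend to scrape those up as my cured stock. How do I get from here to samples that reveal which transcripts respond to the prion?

Plates like yours can arise because guanidine becomes much more inhibitory in the cold. Wild type grows almost normally on 3 mM at 30°C, but near 22°C diluted cells may never form colonies. Curing takes cell division, so your week of exposure guarantees little. The scraped stock could retain plenty of [PSI+] cells and blur your expression differences. Nor does the poor growth show that your mutant depends on Hsp104.

1. Choose the warmest temperature your allele safely permits, ideally 30°C, and use a controlled incubator.

2. Establish the dose there, which is the most important step. Spot serial dilutions of your strain and wild type on 0, 0.5, 1, 2 and 3 mM. Do not substitute streaks, which can look deceptively healthy. What is known comes from qualitative assays of a few strains, so I cannot promise any dose at 22°C.

3. Put wild type on the same batch at 30°C. Normal growth makes a preparation error unlikely.

4. Measure colonies on matching days, and keep the plates to see whether missing ones are merely late. Relative plating efficiency is (treated count × its dilution factor) / (untreated count × its dilution factor), for equal volumes. Adopt the highest dose that reliably produces well-separated colonies.

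5. Passage through single colonies at that dose, alongside an untreated line. Plate both without drug and compare the fractions of red, cured colonies. A gentler dose may leave too much Hsp104 activity to cure.

6. If no concentration allows both growth and curing, transiently overexpress Hsp104 or express a dominant-negative version, then lose the plasmid.

7. Keep several independent cured clones and confirm that their colour is stable. Grow them and the [PSI+] controls without guanidine, in identical medium at the same temperature, and harvest RNA at matched density.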